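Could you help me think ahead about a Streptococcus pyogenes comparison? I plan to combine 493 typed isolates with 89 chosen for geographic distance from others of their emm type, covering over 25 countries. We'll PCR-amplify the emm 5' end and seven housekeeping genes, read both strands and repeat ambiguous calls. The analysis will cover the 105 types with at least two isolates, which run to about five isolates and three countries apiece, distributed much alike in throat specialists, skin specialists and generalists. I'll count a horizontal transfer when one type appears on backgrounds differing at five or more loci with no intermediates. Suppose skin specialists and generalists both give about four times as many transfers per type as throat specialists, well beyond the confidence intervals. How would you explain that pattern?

More isolates or countries per type would reveal more transfers, but your groups are sampled much alike, so that cannot plausibly produce a fourfold gap. Differences at five of seven loci without intermediates are also hard to explain by gradual divergence. Transfer requires strains to meet, and skin strains circulate where impetigo is common, many types coexist and mixed infections offer chances to exchange DNA. Selection then determines which recombinants persist, and your counts reflect both steps.

The pattern means that emm has moved successfully between backgrounds more often in skin specialists and generalists, probably in part through greater opportunity for coinfection, while throat specialists retain more stable emm–clone associations.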